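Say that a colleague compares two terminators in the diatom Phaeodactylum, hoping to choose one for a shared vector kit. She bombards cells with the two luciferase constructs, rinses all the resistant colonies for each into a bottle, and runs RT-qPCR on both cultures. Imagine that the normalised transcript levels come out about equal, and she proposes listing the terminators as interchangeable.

That result is inconclusive until she knows how many clones express. Mostly non-expressing pools can conceal construct differences from RT-qPCR in Chlamydomonas, so another alga with random insertions deserves a check. Other labs' frequencies vary too much to borrow. She should test 96 fresh, independent colonies per terminator for luciferase against untransformed cells. If either group is largely dark, or activity differs between groups, the first remedy to try is repeating RT-qPCR on each group's five brightest clones, reconfirmed and equally pooled. The kit should then list top-clone mRNA and expression frequency as separate entries.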